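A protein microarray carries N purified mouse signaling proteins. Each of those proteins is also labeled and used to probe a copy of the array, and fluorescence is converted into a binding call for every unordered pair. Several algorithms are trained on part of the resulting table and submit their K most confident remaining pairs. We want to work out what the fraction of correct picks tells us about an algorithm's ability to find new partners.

Each probe meets its own spot, giving N self-pairs and N(N−1)/2 others. With S and E positives respectively, the base rates are S/N and E/[N(N−1)/2]. Because many proteins oligomerize, the first is typically much larger.

If a fraction f of picks are self-pairs, with precision a, and the rest have precision b, then

overall precision = fa + (1−f)b.

As f approaches one, b stops mattering, even on a fresh array. Therefore, count f for each algorithm and compare self-pair performance separately. To compare partner finding, remove self-pairs from candidates and held-out positives, select K pairs anew, and recompute precision.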